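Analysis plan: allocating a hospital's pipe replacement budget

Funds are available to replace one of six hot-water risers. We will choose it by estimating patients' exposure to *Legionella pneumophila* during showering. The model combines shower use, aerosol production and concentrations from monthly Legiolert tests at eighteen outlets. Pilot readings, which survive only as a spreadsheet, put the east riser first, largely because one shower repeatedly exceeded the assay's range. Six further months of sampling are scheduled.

Only confirmed concentrations will enter the model, which excludes the pilot readings. Other bacteria can repeatedly saturate one shower's trays while neighboring outlets give true positives, sending the money to the wrong riser. Before disposal, every tray will have randomly selected large and small positive wells sampled under BSL-2 containment for species-specific PCR. If all confirm, we will record the most probable number and how many were tested. Any failure will trigger testing of all remaining positives and recalculation from confirmed wells, or classification of that tray as unquantifiable.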